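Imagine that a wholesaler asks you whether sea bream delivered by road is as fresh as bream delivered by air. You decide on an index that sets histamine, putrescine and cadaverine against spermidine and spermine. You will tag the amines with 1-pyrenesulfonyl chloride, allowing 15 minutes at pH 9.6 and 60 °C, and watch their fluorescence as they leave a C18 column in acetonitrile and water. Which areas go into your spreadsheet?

You probably expect five areas from five amines. You will actually have seven, because histamine accounts for three, spread well apart. It's tempting to say that the reaction didn't finish, but all three have the mass of histamine bearing two tags. Our best guess is that tautomerism of the imidazole ring leads to isomers.

So how do you find them? Give histamine its own injections, at a low and a high concentration, next to a reagent blank. Mark what grows with histamine and isn't in the blank, and verify the mass. Then overlay cadaverine. You'll see histamine's last peak just behind it, and you want a resolution of at least 1.5 between them, or your index may inherit misassigned area.

Now add the three areas. Does that calibrate linearly? Yes. Is it better than choosing one? That hasn't been settled, and you should check that the three keep similar shares in standards and spiked bream. Because fish alters the slope, calibrate by adding known amounts to the extract. Then enter one area for each of the other amines, and start with the three-peak total for histamine in every run.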